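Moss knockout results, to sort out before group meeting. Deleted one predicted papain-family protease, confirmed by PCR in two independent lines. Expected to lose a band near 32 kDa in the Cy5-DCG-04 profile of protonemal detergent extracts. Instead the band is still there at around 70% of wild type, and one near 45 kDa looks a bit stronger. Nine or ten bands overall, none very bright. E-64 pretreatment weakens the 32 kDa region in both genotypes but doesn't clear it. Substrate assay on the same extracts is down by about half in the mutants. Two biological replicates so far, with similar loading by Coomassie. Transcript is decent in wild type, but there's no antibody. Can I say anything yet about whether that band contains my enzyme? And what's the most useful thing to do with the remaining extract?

You can say that the result is consistent with your enzyme contributing to the 32 kDa band, but you can't assign it yet. My best bet is that several proteases comigrate there, as mature papain-family enzymes often do. Incomplete competition means some signal could also be nonspecific. The halved substrate activity is your stronger evidence, provided it is E-64 sensitive, though the effect could be indirect. With two replicates, treat both the 30% drop and the stronger 45 kDa band as provisional.

I'd use the remaining extract for a biotin-DCG-04 pulldown and mass spectrometry, comparing wild type, both mutants and E-64-pretreated wild type. Run the eluates on a gel and cut out the 32 and 45 kDa regions. Unique peptides from your enzyme at 32 kDa that disappear with both knockout and E-64 would place it in that band.

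First, spend a small aliquot checking conditions. Try pH 5.5 with fresh DTT, 50 µM E-64 for 30 minutes, then 1 µM probe, and include a no-probe lane because plant pigments can fluoresce in the Cy5 channel. Also try probe freshly hydrolysed to its free acid (10 mM NaOH, 10% DMSO, one hour in the dark), since the standard ethyl ester can give background that masks scarce proteases. Your enzyme may prefer either form, so compare both with and without E-64, and use the one with clearer competed bands for the pulldown.

A pulldown typically needs a milligram or more of protein per sample. If you have less, run those comparisons on a longer gel, quantify only the E-64-sensitive signal, and grow more tissue for the identification.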